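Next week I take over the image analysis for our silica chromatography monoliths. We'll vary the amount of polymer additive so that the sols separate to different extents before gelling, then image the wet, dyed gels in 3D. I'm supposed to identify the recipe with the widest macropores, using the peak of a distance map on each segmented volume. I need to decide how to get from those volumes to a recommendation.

Before I rank recipes, I need to know whether the coarse gels have silica globules inside their pores. I don't know that ours will, but the geometry would apply to silica as to anything else. The map measures to the closest solid, so a central globule of diameter d turns a spherical pore of diameter D into a reading of (D − d)/2. Cleaner segmentation would keep the globule and the error. If a recipe with globules lagged unexpectedly, my own bet would be on the globules rather than on finer pores.

I'll page through each recipe's coarsest volume, separating true islands from struts that connect in other slices. Affected pores I'll size by hand between their walls, tagging the values as rough, with globule-free volumes as my control.

Filling might save labour. I'd remove fully enclosed 3D islands from copies of every mask and check against my hand values, since globules at the volume's edge would persist. Porosity stays with the originals.

I'll recommend the recipe that is widest once the affected pores are remeasured.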